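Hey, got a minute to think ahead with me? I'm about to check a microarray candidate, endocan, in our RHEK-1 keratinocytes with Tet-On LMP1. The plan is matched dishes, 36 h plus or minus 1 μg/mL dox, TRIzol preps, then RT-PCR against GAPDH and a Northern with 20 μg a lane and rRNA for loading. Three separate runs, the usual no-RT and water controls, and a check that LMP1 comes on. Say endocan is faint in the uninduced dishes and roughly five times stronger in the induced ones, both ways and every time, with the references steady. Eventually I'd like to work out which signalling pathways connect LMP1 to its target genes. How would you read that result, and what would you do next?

One consideration is whether the timing or detection could distort the result. Doxycycline at 1 μg/mL is about 2 μM, normally enough for full Tet-On induction. Even with a half-life of roughly a day, about a third would remain at harvest, and the LMP1 check confirms that it worked. Endpoint PCR can plateau, particularly for GAPDH, but the Northern involves no amplification and has an independent loading reference. A fivefold loading error would be obvious in the rRNA, so the agreement makes a measurement artefact very unlikely.

The other consideration is that induced dishes receive doxycycline and an active transactivator as well as LMP1. Both assays would faithfully report a response to any of these. Micromolar doxycycline can partly inhibit mitochondrial translation, and 36 hours, roughly one or two cell cycles, allows some expression changes to develop. Those changes are usually modest, however, and would have to produce a fivefold rise in this particular transcript. By comparison, LMP1 strongly activates NF-κB and MAP kinases, and endocan responds to inflammatory signalling. LMP1 is much the likelier cause, although this comparison alone cannot separate them.

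The result would therefore validate the array candidate: endocan mRNA rises about fivefold on induction, most probably through LMP1. It would not establish direct regulation, since 36 hours leaves ample time for secreted intermediates or altered RNA stability to contribute. The next experiment should be a time course, roughly 6 to 36 hours, including transactivator-only RHEK-1 cells with and without doxycycline to secure the attribution. If endocan stays flat in those cells, as expected, pathway mapping can proceed with CTAR1 and CTAR2 mutants and inhibition of NF-κB, MEK, JNK and p38, checking that LMP1 protein and viability remain comparable.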